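In fixed cultured human cells, a purified, dye-labelled PI(4)P-binding probe shows the plasma membrane, Golgi and endosomes with one saponin protocol. Antibodies show the plasma membrane in saponin and the Golgi in digitonin, missing the other pool each time. With the probe, use saponin alone, because splitting samples between detergents sacrifices within-cell comparisons.

This isn't a like-for-like comparison, because the antibody and probe patterns come from separate experiments with related recipes. The probe itself may explain the wider coverage, or differences in the cells, fixation or staining may, so adopt the whole recipe.

1. Add 4% paraformaldehyde with 0.2% glutaraldehyde in PBS, prewarmed to 37°C, and leave for 20 minutes at room temperature.
2. Rinse twice and quench for 20 minutes in PBS with 50 mM ammonium chloride.
3. Move onto ice and wash with cold buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2).
4. Stain for 45–60 minutes on ice in buffer containing 5% BSA, 0.5% saponin and 500 nM probe.
5. Wash three times in cold buffer.
6. Post-fix with 2% paraformaldehyde in PBS for 10 minutes on ice, then 10 minutes at room temperature. Quench, rinse and mount.

When first setting this up in your cells, include a Golgi marker and confirm that GSK-A1 lowers plasma membrane signal and PI4KIIIβ-IN-10 lowers Golgi signal relative to vehicle, giving each separately at 100 nM for 30 minutes before fixation. If either pool is missing or unresponsive, compare with live cells weakly expressing a GFP-tagged version of the probe, and then try adjusting fixation or detergent.

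Avoid cells that strongly express a PI(4)P sensor, which can abolish staining. Missing signal therefore does not prove that the lipid is absent. The probe may also detect compartments unequally, so do not read relative brightness as relative lipid content.

Detection of all three pools holds for SNAP-tagged P4C, from SidC, in HeLa cells. The probe also stains other cultured cells, spheroids and, with a modified recipe, thin fly tissue, but check each pool before relying on it there. With antibodies, keep using compartment-specific protocols.

By default, stain one sample with the recombinant probe and the complete saponin recipe, and image all three pools together.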